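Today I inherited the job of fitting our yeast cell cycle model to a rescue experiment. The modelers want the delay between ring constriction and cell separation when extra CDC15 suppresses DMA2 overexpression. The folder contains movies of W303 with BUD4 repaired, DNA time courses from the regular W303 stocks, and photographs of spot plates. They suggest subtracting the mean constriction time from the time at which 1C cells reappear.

That subtraction assumes the filmed cells go on to separate, and nothing in this folder shows it. Regular W303 has truncated Bud4. With hyperactive Tem1 as the suppressor, both alleles allow septin clearance and proliferation, but only the truncation gives division by cytometry. If CDC15 behaves similarly, I would be fitting a delay that belongs to neither strain. Redoing everything in repaired cells could instead teach the model that separation is never rescued.

So BUD4 becomes an input to the model, and I need data at both settings.

First I will request eight strains: neither construct, DMA2 only, CDC15 only and both, each repaired and natively truncated. All should carry identical Shs1-mCherry and Myo1-GFP tags. I will not accept a knockout for the truncation, since its own septin clearance would be credited to Cdc15.

Next come spots and DNA time courses for the lot, with galactose going in 30 minutes ahead of G1 release and sampling continuing into cycle two. Returning 1C counts as division, and rising 4C as another replication without separation. I want uninduced cultures as well, in case intact Bud4 is already harming a strain.

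Then I need movies at roughly two-minute spacing of all the repaired strains, plus at least the truncated DMA2 strains with and without extra CDC15. I will log collars as split, cleared or persistent, so that rescue without double rings is counted. Constriction is logged separately, and should trail splitting by four to five minutes in controls. New buds will distinguish failed cytokinesis from mitotic arrest.

Finally, provided DMA2 alone blocks each background, I will fit each separately and compare. Where rings constrict but 1C never returns, I will report a probable septation or separation defect and no delay. Colonies cannot supply that timing.

The allele effect has no known mechanism and spares some suppressors, so the fits might agree. Either way, the parameters apply only to W303.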